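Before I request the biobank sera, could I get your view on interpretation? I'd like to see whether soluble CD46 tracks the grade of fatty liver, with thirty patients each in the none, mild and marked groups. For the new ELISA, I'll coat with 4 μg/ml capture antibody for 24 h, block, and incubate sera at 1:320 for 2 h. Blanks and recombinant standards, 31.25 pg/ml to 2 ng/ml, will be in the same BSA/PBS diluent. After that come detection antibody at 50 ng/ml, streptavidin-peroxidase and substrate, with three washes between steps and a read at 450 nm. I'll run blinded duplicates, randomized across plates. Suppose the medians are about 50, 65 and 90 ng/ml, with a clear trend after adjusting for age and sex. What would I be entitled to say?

Let's start with what reaches the well. At 1:320, our medians become about 156, 203 and 281 pg/ml, five to nine times the lowest standard and well below the highest. Assuming 100 μl, we have roughly 15 to 30 pg of CD46 facing a coat made from 400 ng of antibody. Even if only a few percent of that works, capture won't saturate. Detection antibody, at roughly 300 pM, also comfortably exceeds our few picomolar of analyte. Binding needn't finish in two hours, because the standards get the same time.

Next we should ask whether serum behaves like the standard diluent, especially since fatty liver can bring more lipid and immunoglobulin. Roughly 70 mg/ml of serum protein falls to 0.2 mg/ml, against about 10 mg/ml in a typical BSA diluent, and lipids are diluted just as far. A uniform recovery error would change our absolute values but preserve the trend. To create the trend, interference would have to raise readings by 80% in the marked group relative to the unaffected group. That is unlikely at this dilution, and occasional heterophilic antibodies would barely move medians of thirty. Serial dilution and spike recovery in a few sera per group would document this for the new assay.

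So we could say that serum soluble CD46 rises with fatty liver grade in this cohort, after adjustment for age and sex, with a median about 1.8 times higher in marked disease than in none. The concentrations are relative to our recombinant standard, and the association alone doesn't establish causation, hepatic origin or diagnostic accuracy. I'd request the sera.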